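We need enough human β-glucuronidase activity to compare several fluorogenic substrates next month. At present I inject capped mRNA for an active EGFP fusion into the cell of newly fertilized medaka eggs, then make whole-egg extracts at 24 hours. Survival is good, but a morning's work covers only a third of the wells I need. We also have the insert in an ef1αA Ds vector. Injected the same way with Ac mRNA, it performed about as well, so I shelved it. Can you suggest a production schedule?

Take that plasmid back off the shelf and put it into the yolk with Ac mRNA. It looked ordinary because ef1αA and capped mRNA yield similar amounts in the cytoplasm. Yolk delivery raises activity from this plasmid about 3.5-fold, while doing little for mRNA, despite mRNA's earlier translation. Aiming for the cell matters when the embryo itself must express the protein, but your extracts recover enzyme from the whole egg.

**On the first morning,** make an injection solution containing the ef1αA Ds plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL. Stay at that DNA concentration, since 1 ng/µL gives less expression and 20 ng/µL only adds deaths. Load one-cell eggs into wells without bothering to orient them, advance the tip into the yolk, and expel 2–4 nL. Expect about two thirds to survive, and increase your usual egg number by a quarter to compensate. Set aside uninjected siblings and incubate everything at 28°C.

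**On the second morning,** remove dead eggs and check EGFP. A signal concentrated in the yolk is what you want, and very few survivors should be dark. Harvest now, as waiting loses activity. Homogenize the positive eggs with their yolk, initially using 50 µL of buffer for every 40 eggs. Clear by centrifugation and assay the supernatant. Run extract from the uninjected siblings with each substrate to account for endogenous activity.

**Before committing to production,** divide one batch between yolk and cytoplasmic injection for both plasmid and mRNA. The evidence for the size of the benefit comes from a reporter, and your enzyme may behave differently. Calculate activity per positive egg × survival fraction × positive fraction for each group, since fluorescence counts alone will look much alike. A gain of about threefold per injected egg would bring one morning's work close to filling your wells.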